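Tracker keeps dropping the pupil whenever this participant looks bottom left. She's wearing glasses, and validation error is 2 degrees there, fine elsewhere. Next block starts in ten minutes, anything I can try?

My best bet is a reflection off her lens, or the frame cutting across the pupil. Have her look bottom left while you watch the eye image, then fix whichever problem you see.

1. If glare lands on the pupil, tilt her glasses slightly by raising the arms at her ears, or shift the camera or illuminator a little. Wipe the lenses and block any lamp or window reflection.

2. If the frame hides the pupil, reseat the glasses or adjust the camera height until it sees through the middle of the lens.

3. If her lid or lashes cover the pupil, lower her chair and chinrest a little so she looks down less.

4. If the pupil is visible but detection flickers, reset the thresholds while she looks at that corner, then check the other three.

Recalibrate and validate afterward, aiming for under 1 degree at every point. If it's still bad after five minutes, try tracking the other eye, which often escapes the glare. Only remove the glasses if she can see the stimuli clearly without them.

If nothing works, run the block and log the bad corner. If stimuli appear there, flag those trials for exclusion from the gaze analysis. Her manual response times will still be usable, but turn off any gaze requirement that would stall those trials.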